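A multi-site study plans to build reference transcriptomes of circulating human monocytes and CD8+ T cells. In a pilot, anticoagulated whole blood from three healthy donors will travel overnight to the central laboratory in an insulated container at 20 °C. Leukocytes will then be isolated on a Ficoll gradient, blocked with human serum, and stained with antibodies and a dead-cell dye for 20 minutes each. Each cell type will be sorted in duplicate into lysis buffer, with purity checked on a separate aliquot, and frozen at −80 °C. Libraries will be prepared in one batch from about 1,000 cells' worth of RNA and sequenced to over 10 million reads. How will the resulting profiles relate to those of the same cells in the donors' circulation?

Leukocytes in anticoagulated blood remain alive and keep making and degrading RNA at 20 °C. Overnight, glucose falls, lactate accumulates, and platelets and ageing granulocytes release activating signals. Could this shift the profiles appreciably? Yes, because many transcripts turn over within hours, and cooling to room temperature only slows them.

The profiles will retain their lineage markers but differ substantially from circulating cells in stress, inflammatory and metabolic genes, probably most in monocytes. Duplicates may agree well because they share the journey, and purity and viability checks will not reveal the shift. For a reference, sort into lysis buffer locally within a couple of hours of collection and ship frozen lysates.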